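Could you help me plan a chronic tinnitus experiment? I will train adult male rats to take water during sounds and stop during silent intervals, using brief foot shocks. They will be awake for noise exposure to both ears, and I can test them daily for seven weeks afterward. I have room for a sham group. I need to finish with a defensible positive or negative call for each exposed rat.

The key decision is to leave the mild shock in place after exposure. You might expect it to train the signal away, but many exposed rats keep licking in silence for all seven weeks, while shams stay suppressed. Spaced, shock-free testing puts even shams over the baseline cutoff, based on a small number of animals. Whether absent shock or lost practice causes that is unresolved.

Use the lowest 1-second shock that breaks spout contact, usually 0.25–0.75 mA, and spare the first 2 seconds of silence. From final training onward, shock no more than half of silent licks, stopping at ten per session. Train your shams too, and match their schedule and testing dates.

Over four baseline sessions, verify that rats average at most one lick per silent trial after each frequency band. Make your calls in weeks five to seven, since nearly everyone exposed starts positive. These calls describe behavior, as actual perception is unconfirmed.

If shams hold that cutoff, call a rat positive when any band consistently exceeds it. If they rise above it, use their range over the same sessions instead.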